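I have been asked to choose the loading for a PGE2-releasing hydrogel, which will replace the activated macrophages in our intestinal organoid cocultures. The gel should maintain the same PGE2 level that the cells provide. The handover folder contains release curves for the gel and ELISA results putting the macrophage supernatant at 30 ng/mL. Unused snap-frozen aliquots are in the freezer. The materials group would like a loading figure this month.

The target comes from an antibody reading of activated macrophage medium, where PGD2 and thromboxane accompany PGE2. Such readings can be inflated, probably through cross-reactivity, and I would build any excess into every gel.

I will have our lipidomics core establish the target by liquid chromatography with tandem mass spectrometry. Each 1 mL gets 2.5 ng of PGE2-d4 before extraction to account for losses. PGD2 gives the same mass transition as PGE2, so I need to see authentic standards separate on the column. A calibration curve run alongside turns the PGE2/PGE2-d4 area ratio into nanograms, and dividing by sample volume gives the level to match with our release curves.

Not every lab finds a discrepancy, so I will rerun the ELISA on sister aliquots and see whether the ratio between methods is near one.

If the core cannot help, I will treat 30 ng/mL as immunoreactive prostaglandins and a likely ceiling. I will request gels delivering roughly 30, 10, 3, 1 and 0.3 ng/mL, and describe none as macrophage-matched.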